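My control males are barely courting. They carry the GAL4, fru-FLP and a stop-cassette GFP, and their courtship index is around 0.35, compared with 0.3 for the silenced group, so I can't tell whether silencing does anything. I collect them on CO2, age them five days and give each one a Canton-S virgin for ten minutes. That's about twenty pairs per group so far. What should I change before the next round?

I'd fix the baseline before running more silenced flies. Healthy controls usually reach about 0.6 to 0.9 with a virgin, and my first suspects are how the males are housed and handled, followed by genetic background.

Collect males within a few hours of eclosion and keep them singly, since group housing lowers courtship. Five days is a good age, and brief CO2 at collection is fine, but load both sexes by aspirator on the test day. Keep them on a 12:12 light cycle and test within three hours of lights-on, at 25°C and 50 to 60% humidity. Use clean, evenly lit chambers about 10 mm across and 3 to 4 mm deep so that pairs meet often, with virgins three to five days old.

Check eye color and genotype next. White or pale-eyed males track females poorly, so bring in a wild-type X through the mothers if needed. Keep fru-FLP heterozygous over a wild-type fru allele, because the insertion reduces male fru function. If the stocks themselves are sluggish, backcross to Canton-S for about five generations.

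If you have videos, check the scoring today. The index should be time spent courting divided by time until copulation, or by ten minutes if they never mate. Dividing by the full ten minutes makes fast maters look like poor courters. Score latency and wing extension too, since the overall index can hide a specific defect.

To separate the causes, run about fifteen Canton-S males alongside fifteen controls under the improved conditions. If both are low, look at the chambers, lighting and females. If only your controls are low, it's the genotype or background, and comparing fru-FLP/+ males with their +/+ brothers will show whether that chromosome contributes. If both Canton-S and controls exceed about 0.6, go ahead with 30 to 40 pairs per group, interleaved over at least three days and scored blind, adding a control with the silencer and fru-FLP but no GAL4.

If the groups still match, confirm that the silencer is expressed in your cells before concluding that they are dispensable, since different stop cassettes can flip with different efficiencies.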